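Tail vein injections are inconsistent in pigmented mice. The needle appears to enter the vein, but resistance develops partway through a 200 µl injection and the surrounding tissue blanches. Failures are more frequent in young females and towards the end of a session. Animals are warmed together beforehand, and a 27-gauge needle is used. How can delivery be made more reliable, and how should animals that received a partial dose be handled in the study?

The needle is most likely slipping out of, or through, a narrow vein, since blanching with resistance means fluid is entering the tissue. Young females have smaller veins, and mice warmed together have cooled by the end.

1. Warm each mouse just before injection, for 5 to 10 minutes in a chamber at about 37°C, watching for overheating. Alternatively, dip the tail in 40°C water for 30 to 60 seconds.
2. Use a fresh 29 or 30 gauge insulin syringe per mouse.
3. Reduce the volume to 100 µl if possible, given over 5 to 10 seconds.
4. Light the tail from below to find a lateral vein. Enter midway along, bevel up and almost parallel, advance 2 to 3 mm, and brace your hand so that pressing the plunger cannot move the tip.
5. Stop at any resistance, and retry nearer the body or in the opposite vein, within your protocol's limit.

If failures persist, retro-orbital injection under isoflurane is a good approved-protocol alternative.

Record each injection as complete, partial or failed. Avoid topping up partial doses, because the intravenous amount is unknown, and monitor those tails for necrosis. Exclude these animals by a rule set before seeing outcomes, report the numbers per group, and show results with and without them. Randomise injection order so that late failures don't cluster in one group.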